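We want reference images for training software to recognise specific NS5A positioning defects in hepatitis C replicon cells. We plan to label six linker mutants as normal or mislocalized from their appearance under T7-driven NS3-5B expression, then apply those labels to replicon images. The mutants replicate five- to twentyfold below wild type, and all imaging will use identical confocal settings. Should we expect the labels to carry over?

Differences in acquisition often spoil training sets, but your fixed settings take care of that. What concerns me is classifying things with a process switched off, then using the classes where it runs at unequal rates. Both the presence of a process and its pace can affect where its components collect.

So expect that some labels may fail. Certain NS5A mutants cluster under T7 expression yet look normal in replicons, which would teach your software to call normal cells defective. Nor does a normal plasmid image guarantee a normal replicon image. And because all six are impaired, the software might simply learn to recognise low replication. Labs report mixed results here, so check each mutant yourself.

Assign the labels in replicating cells, keeping the T7 images as supporting information. For each level of impairment, include preferably two domain II mutants with similar viral protein levels and similar luciferase, normalised to its four-hour value. Image them together at 72 to 96 hours, with wild type and a polymerase-dead control, and measure distances from puncta to the nuclear outline. Label a mutant as specifically mislocalized only when it shifts and its equally weak controls don't.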